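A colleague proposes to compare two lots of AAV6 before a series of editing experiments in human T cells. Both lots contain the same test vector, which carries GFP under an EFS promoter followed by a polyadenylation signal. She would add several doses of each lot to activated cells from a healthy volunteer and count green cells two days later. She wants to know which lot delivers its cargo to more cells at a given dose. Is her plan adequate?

Her plan is sound, and the green percentage is the right measurement.

GFP with its own promoter causes trouble when it stands in for the expression of something else. In patient T cells lacking the protein SAP, inserting a promoterless SAP coding sequence followed by EFS-driven GFP at the SH2D1A gene turns about half the cells green without restoring SAP. Counting those cells as corrected gives a false success.

Her vector carries only the GFP cassette, and her question concerns delivery. No second coding sequence depends on a native promoter, and she is making no claim about a restored protein. A green cell has received the vector and expressed it, which is just what she wants to count. The independent promoter is useful here because it lets GFP appear without integration.

She can run the comparison in the ordinary way.

1. Activate one batch of T cells and divide it into replicate wells with equal cell numbers and volumes, so that both lots meet the same conditions.
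2. Add each lot across the same range of vector genomes per cell. Include low doses, because saturation at high doses can hide a difference.
3. Leave some wells without vector to set the boundary for green fluorescence.
4. Harvest all wells together after two days. Equal timing matters because unintegrated vector is diluted as cells divide.
5. Add a viability dye, gate on live single cells and record the green percentage with the same cytometer settings throughout.
6. Plot that percentage against dose for each lot, and compare the curves below their plateaus, alongside viability.

She should proceed as proposed and choose the lot that gives more green cells at a given dose while keeping the culture healthy.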